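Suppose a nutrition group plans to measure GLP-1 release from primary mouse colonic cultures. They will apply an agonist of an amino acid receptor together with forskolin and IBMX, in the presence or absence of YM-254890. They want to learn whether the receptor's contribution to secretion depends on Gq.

1. Would lower secretion with YM settle the matter?

No. In the GLUTag line, YM reduces forskolin/IBMX-evoked release by itself, even at 100 nM. Whether primary cultures do likewise is open, so the group must measure basal, stimulus-only and stimulus-plus-agonist release, each with and without YM.

2. What should they change if YM lowers the stimulus-only response?

They should try 300 nM phorbol 12-myristate 13-acetate (PMA), whose response YM spares in GLUTag cells. They must confirm in their own cultures that it is spared and that the agonist's effect still shows. PMA can weaken receptor effects, and it might bypass Gq by activating protein kinase C.

3. How should they reach a verdict?

Using a stimulus that passes both checks, they should express agonist wells as a percentage of stimulus-only wells, separately for vehicle and YM, and review raw values. A clear, unaltered effect doesn't need Gq, although PMA might hide an extra contribution. They should claim support for Gq involvement only if the effect gets smaller.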